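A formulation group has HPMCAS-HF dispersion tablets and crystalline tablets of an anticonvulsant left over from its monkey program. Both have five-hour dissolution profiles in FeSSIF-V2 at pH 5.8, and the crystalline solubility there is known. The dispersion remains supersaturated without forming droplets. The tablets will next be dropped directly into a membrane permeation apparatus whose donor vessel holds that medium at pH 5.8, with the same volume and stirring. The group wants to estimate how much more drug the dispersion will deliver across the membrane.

Start with what produces the dissolution curve. An enteric polymer dissolves as its acid groups ionize, and their ionized fraction is approximately f = 1/(1 + 10^(pKa − pH)). A modest fall in pH can leave too little charge for dissolution. Release then stalls, giving drug in the hydrated matrix time to crystallize.

It follows that a curve represents its destination only if it covers the pH found there. For fed cynomolgus monkeys, reportedly at about pH 5–6, one would need profiles at 5.0, 5.5, 5.8 and 6.0 and an examination of the residues.

Here the destination is a vessel held at 5.8, with no preceding acid stage. The tablets never encounter a lower pH, so the existing curves apply and the ordinary flux calculation can proceed.

First, convert each dissolved concentration to S(t) = C(t)/Cs, where Cs is crystalline solubility in the donor medium. Provided micelles hold a roughly constant fraction of the dissolved drug, S is proportional to the free concentration that drives permeation.

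Second, write the flux into a receiver kept under sink conditions as J(t) = kS(t). The constant k is the flux from a solution just saturated with crystals.

Third, integrate over time. For a membrane of area A, the transferred mass is M = Ak∫S(t)dt. Evaluate the integral from the measured points with the trapezoidal rule.

Fourth, divide the dispersion's mass by the crystalline tablet's. Both share A and k, so the expected advantage is simply the ratio of their areas under S(t) over the same five hours.

Finally, run both tablets in the apparatus and compare the receiver amounts with that ratio. The derivation assumes that permeation removes little of the donor's drug, which a mass balance will verify. No additional dissolution media are needed to answer this question.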